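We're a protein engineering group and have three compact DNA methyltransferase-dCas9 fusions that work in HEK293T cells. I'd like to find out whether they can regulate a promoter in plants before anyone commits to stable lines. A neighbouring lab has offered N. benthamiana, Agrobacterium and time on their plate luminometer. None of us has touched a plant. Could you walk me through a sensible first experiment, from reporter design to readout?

I'd co-infiltrate each fusion with guides and a dual luciferase reporter, which takes about a week once the constructs are in Agrobacterium. Ask your neighbours now for plants that will be four to five weeks old, and for an infiltration lesson.

- For the reporter, drive intron-containing firefly luciferase with a moderate promoter such as NOS. The intron prevents bacterial signal. Put Renilla on the same T-DNA under an unrelated promoter.
- Move the fusions into binary vectors under Arabidopsis UBQ10, keeping the nuclear localisation signals and a tag. Express three or four guides from Arabidopsis U6 promoters, targeting the 300 bp upstream of the transcription start.
- Compare each fusion with its catalytically dead version and with non-targeting guides, since dCas9 binding alone can repress. Include reporter alone, and dCas9-SRDX as a repression control.
- Grow Agrobacterium at 28°C and resuspend in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone. Mix to a final OD600 of 0.05 for reporter and 0.3 each for effector and guides, then rest for two hours.
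- Infiltrate the undersides of young, expanded leaves with a needleless syringe and outline each patch. Use six to eight plants per fusion, with controls on the same leaf because leaves vary considerably.
- On days three and five, freeze two discs per patch, grind in passive lysis buffer, spin, and read in white plates. Analyse log firefly to Renilla ratios with the plant as the replicate, and save tissue for a western and amplicon bisulfite sequencing.

I'd commit to stable lines if repression needs both targeting and catalysis, comes with increased methylation, and repeats in a second batch.

A negative is less decisive, because luciferase can accumulate before methylation does. If the protein is present, try delivering the effector a day earlier, or target the integrated 35S promoter in the GFP line 16c. Check too that your enzymes work at 22 to 25°C. The leaf may also methylate the reporter itself, leaving your fusions little to add. If the non-targeting controls are heavily methylated, target the demethylase dCas9-TET1cd, alongside its dead version, to see whether the promoter responds to methylation at all, and retest your fusions on a target that stays unmethylated.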